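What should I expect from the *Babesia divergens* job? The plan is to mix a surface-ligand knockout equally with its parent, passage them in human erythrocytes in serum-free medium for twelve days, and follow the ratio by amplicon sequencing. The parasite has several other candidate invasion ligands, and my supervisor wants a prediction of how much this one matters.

It's tempting to predict a draw on grounds of redundancy. But the contest takes place in a single setting, and how well an organism manages without a gene can vary with what it grows in. A steady ratio in our serum-free recipe could lead me to dismiss a ligand that matters elsewhere.

Malaria parasites give me grounds for suspicion. In *P. falciparum*, an EBA-140 knockout can look nearly healthy in AlbuMAX while paying around nine times the cost in human serum. With no known mechanism, I can't transfer either the size or the direction to *Babesia*.

My answer is that the cost may depend on the supplement, so we need a parallel arm in 10% compatible human serum. I'll match the base and erythrocytes, grow each line separately in each medium for two cycles, then mix in replicate wells and compare the log-odds slopes.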